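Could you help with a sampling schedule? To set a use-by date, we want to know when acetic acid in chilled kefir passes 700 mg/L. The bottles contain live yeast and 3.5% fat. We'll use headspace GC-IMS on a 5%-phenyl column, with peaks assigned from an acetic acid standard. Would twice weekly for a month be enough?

Your schedule depends on a signal identified by position alone, in a mixture where several things are changing. If something else occupies that position, frequent sampling just traces the wrong compound more precisely.

Ethyl acetate and diacetyl can between them reproduce three of the acid's peaks, and the acid may not register even at your threshold. Accumulating ester could therefore shorten your date needlessly.

Experience varies between labs, so book a test day first. Run all three compounds separately, then spike kefir with acid at matched pH, taking it beyond 700 mg/L. If diacetyl overlaps, try a polar column or a drift tube around 120 °C, and recheck the ester. Twice weekly is a sensible start, but unless the peaks are resolved and grow with the spike, measure those bottles with a separate acid assay.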